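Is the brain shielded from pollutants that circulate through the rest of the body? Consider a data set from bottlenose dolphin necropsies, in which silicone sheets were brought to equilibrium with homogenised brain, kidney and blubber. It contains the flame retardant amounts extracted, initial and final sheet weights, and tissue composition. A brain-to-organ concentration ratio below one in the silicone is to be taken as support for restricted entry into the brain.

A ratio slightly below one can arise with no shielding at all. Lipid soaks into silicone and brings pollutant with it, and the quantity depends on the organ. Brain tends to add only about 0.3% to a sheet's weight, kidney twice that despite being leaner, and blubber perhaps 1% or more. Equal true concentrations could therefore yield a brain-to-kidney ratio near 0.94 and a brain-to-blubber ratio near 0.85.

Remove this contribution before forming ratios. For each individual sheet, find f = (final weight − m) / m, where m is its initial weight. Its polymer concentration is A / [m(1 + Kf)], with A the amount after blank subtraction and K the lipid/silicone partition coefficient. Use 23 only when no compound-specific value exists.

An average f would cancel from the ratio and leave the bias intact. An f proportional to tissue fat would worsen the comparison with kidney.

Calculate ratios within each dolphin, both raw and adjusted, and interpret only deficits that survive adjustment and exceed replicate scatter. The typical gains rest on little evidence, and your weighings may show a different order in some animals.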